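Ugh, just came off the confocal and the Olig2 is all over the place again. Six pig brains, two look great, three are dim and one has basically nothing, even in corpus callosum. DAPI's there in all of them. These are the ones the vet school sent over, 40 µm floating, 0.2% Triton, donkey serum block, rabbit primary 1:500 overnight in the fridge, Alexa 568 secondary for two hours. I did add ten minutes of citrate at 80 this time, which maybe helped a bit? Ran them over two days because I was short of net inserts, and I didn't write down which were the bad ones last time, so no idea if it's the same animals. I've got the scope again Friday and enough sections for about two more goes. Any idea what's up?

My best bet is that the brains were fixed differently. Olig2 is sensitive to long formalin fixation, and ten minutes at 80°C is mild retrieval. Ask the vet school for each animal's fixation time and delay before fixation, and check whether the good ones shared a staining day.

Use the first go as a small test on one good brain, one dim one and the blank one:

- Compare citrate pH 6 with Tris-EDTA pH 9, each for 30 minutes at 80 to 85°C. Preheat the buffer and let the sections cool in it.
- Keep the primary at 1:500, with 0.3% Triton and two nights on a rocker if Friday allows.
- Run everything together from one antibody mix, using a brush if inserts are short. Include a no-primary section and record the animal IDs.
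- Image corpus callosum at fixed settings, taking a z-stack.

If the weak brains recover, use the last go for all six with the winning retrieval. Bright surfaces with a dim centre mean poor penetration, so lengthen both antibody incubations. If the good brain fails too, suspect the reagents or handling.

Should the blank one stay blank, try tyramide amplification or SOX10. DAPI survives poor preservation well, so that brain may have lost the antigen and shouldn't be scored as zero.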